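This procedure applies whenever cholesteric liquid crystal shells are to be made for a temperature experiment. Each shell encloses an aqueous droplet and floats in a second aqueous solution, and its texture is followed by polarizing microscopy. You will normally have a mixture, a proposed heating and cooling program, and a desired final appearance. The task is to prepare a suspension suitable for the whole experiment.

1. **Measure the clearing onset, Tc, and decide whether the program must cross it.** This determines the stabilizer. Ordinary 87–89% hydrolyzed PVA serves well for shells that remain cholesteric.

2. **If you will cross Tc, put at least 98% hydrolyzed PVA in both solutions.** This is the most important step. Although 80–89% grades are more surface-active, at 5 wt% they can leave shells to break seconds after cooling out of the isotropic state, even with long chains. Use 5 wt% of either 98% (13–23 kg/mol) or 99+% (85–124 kg/mol), heated to 90–95 °C to dissolve. Pick the latter for tangential anchoring up to clearing, since the former allows a few focal conic domains.

3. **For uniform reflection, produce and anneal below Tc.** Cleared shells come back with a long-lived, disordered fan texture even when they stay whole.

4. **For focal conic domains, use an amphiphilic stabilizer and avoid clearing.** Highly hydrolyzed PVA suppresses the anchoring switch you need. Record its onset, Tt, and compare formulations by (Tt − Tc)/Tc in kelvin. Expect about −0.004 for partially hydrolyzed PVA, −0.02 for 1 wt% Pluronic F-108 and −0.04 for 1 wt% F-127. Avoid Pluronics under about 10 kg/mol, which stabilize poorly. Reactive mixtures can be photopolymerized to preserve the texture.

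5. **Rehearse the full program on an aliquot.** Approach Tc at about 0.3 K/min and count whole shells before and after every cycle. The guidance on survival is qualitative and rests on one family of short-pitch mixtures. Repeated cycling is unproven, and losses may be milder with 1 wt% PVA or other liquid crystals.

6. **Start recording before you cool.** Breakage is easy to miss. Separate, strongly birefringent islands are a warning, while even brightening is a good sign.

7. **If shells break, increase hydrolysis first.** Adjust the ramp only afterward, because the grade is the likelier cause.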